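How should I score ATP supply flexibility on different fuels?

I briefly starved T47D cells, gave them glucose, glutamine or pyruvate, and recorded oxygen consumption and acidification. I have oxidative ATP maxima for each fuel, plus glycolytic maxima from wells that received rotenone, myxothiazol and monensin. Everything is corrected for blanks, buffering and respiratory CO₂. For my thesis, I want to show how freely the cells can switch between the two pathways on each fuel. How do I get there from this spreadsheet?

Calculate every flexibility score twice, with and without the apparent glycolytic capacity of your sugar-free wells.

After those drugs, cells on glutamine or pyruvate alone can still register acid, perhaps a sixth of the glucose signal. Your CO₂ correction is zero once respiration stops, so it removes none of this. The score then credits the cells with a second ATP source they may lack.

Call the glucose maximum G and each identically treated sugar-free maximum B. Report G, B and B/G. Score flexibility from the original values, then repeat using G − B for glucose and zero for the sugar-free fuels, subtracting within each independent experiment. Leave the oxidative maxima alone. Claim only what holds both ways, since B alone can make cells look roughly a third as flexible as they could possibly be.

These sizes rest on thin evidence, and subtraction assumes that glucose wells share the background. To check, measure lactate and protons over one interval in glucose and glutamine wells. Excess acid near B with glucose supports subtracting.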